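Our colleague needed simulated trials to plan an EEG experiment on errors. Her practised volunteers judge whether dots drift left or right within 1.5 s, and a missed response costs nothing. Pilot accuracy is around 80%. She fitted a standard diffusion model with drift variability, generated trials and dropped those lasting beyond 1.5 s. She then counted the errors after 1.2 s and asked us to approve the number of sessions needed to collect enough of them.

The session count should wait, because the simulation probably misrepresents late trials. People who know a window tend to accept progressively weaker evidence as it closes, even when misses are free. Expect very few omissions and accuracy sliding to roughly 50% at 1.5 s. Truncated fixed bounds level off above chance, possibly 20 points too high.

She should first count pilot omissions per person and condition, then fit logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0) to single-trial accuracy, where RT is response time. Keep b1 ≥ 0, grid-search a for least squared error, and obtain the group confidence interval at 1.5 s.

Next she should add a shared rising urgency signal to both accumulators, estimating its offset and shape and retaining drift variability. The session count should come from whichever model reproduces omissions and late accuracy, since BIC barely registers those rare trials.

Findings differ between labs, and the endpoint is partly extrapolated. She should confirm that her RT tail is smooth and that the regression does not falsely reach chance on her original simulations.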